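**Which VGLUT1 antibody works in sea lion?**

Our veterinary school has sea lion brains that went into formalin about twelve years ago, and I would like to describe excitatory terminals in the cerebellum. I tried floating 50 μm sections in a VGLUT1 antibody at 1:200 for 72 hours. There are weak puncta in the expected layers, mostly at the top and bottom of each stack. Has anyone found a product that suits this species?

**Best answer:** Yours may suit it already. Puncta in the right layers suggest that it recognizes the target. After years of fixation, a single dose can label only the outsides of a section, making a good antibody look useless.

The change that matters most is to remove the primary after 72 hours and add a fresh batch, still at 1:200, for 72 more, shaking at 4 °C. Then wash and give two hours of secondary at room temperature. If you move to 100 μm, use three batches of primary and two of secondary. You can leave out retrieval and clearing.

Before any staining, leave the sections in PBS under a tissue culture hood's UV lamp for 18–24 hours, because autofluorescence buries weak puncta. Follow with 30 minutes in 0.3% Triton X-100 and two hours with 2% horse serum added.

The evidence is largely qualitative and from human brain, so try one, two and three batches on neighboring sections, plus a no-primary control, at fixed confocal settings. A dark middle points to incomplete penetration, while steady fading away from the objective points to optics. Switch products if three batches fail.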